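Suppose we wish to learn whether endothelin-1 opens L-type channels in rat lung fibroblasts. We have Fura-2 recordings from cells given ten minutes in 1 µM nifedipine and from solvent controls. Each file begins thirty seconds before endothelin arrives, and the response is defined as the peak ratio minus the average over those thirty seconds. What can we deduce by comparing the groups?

Every treated file starts after the drug went on. This matters because nifedipine can drive up fibroblast Ca²⁺ unaided, although the evidence is too narrow to predict which cultures will react.

Let R₀ be the untreated resting ratio, P the control peak, d the drug's own elevation and b the peak reduction from channel block. Controls give P − R₀. If the drug and agonist signals do not add, treated cells give (P − b) − (R₀ + d). The groups therefore differ by b + d. If an earlier transient depleted stores and lowered the peak by s, they differ by b + d + s, which can be positive when b is zero.

Two measurements follow. First, b requires functional channels, so seek entry with about 50 mM KCl substituted for NaCl, confirming responsiveness with endothelin. Second, d and s must be excluded, so measure R₀ for two minutes in fresh cells and track R − R₀ across the whole wash-in, against solvent.

Only a flat trace lets us read the difference as b, and the drug should also reduce KCl-evoked entry. Any rise leaves s unknown, so we need an unrelated blocker, itself tested alone.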